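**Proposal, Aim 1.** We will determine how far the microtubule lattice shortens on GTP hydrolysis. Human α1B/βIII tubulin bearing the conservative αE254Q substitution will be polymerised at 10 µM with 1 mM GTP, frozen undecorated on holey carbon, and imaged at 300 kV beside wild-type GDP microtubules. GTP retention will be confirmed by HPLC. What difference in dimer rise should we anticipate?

**Review.** This aim takes a small chemical change to mean a small structural one, although the change will sit in every subunit of a polymer. Where identical units pack together, a slight misfit recurs at each junction, and the assembly can end up with a geometry of its own. Showing that the intended reaction is blocked does not exclude this.

Here the substituted residue lies between successive dimers, whose spacing is the very thing being measured, and the lattice probably amplifies its effect. The direction could not be guessed, but it is known for this tubulin. Expect about 82.3 Å against 81.5 Å for GDP, a difference of 0.8 Å. The best available mimic gives about 1.7 Å, so the applicants would probably report half the real shortening, with a perfect HPLC trace.

Pure αE254Q is not a faithful cap, and it also curves and assembles too quickly. I recommend starting from 2 µM Q with 8 µM αE254N. The applicants should sample 5–30% Q and choose the fraction that grows straight at the speed of recombinant wild type. They should then check properties they have not tuned, including nucleation and persistence length. Geometry should come from unsymmetrized reconstructions of undecorated, 13-protofilament microtubules of that mixture, where they can expect a rise near 83.2 Å, to be reported as the value for a mimic.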